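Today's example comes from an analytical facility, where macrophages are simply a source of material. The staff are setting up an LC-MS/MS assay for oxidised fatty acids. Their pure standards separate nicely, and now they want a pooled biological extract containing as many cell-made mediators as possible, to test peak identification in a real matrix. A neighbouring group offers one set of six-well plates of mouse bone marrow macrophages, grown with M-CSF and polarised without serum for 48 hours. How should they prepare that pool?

The decision that matters most is how to switch the cells on. You may think of calcium ionophore A23187, which works well in human and peritoneal macrophages. In these cells, though, 2.5 µM for 15 minutes can give a sparse chromatogram. Choose Staphylococcus aureus-conditioned medium, and you can generally expect much more from cyclooxygenase and from the 5-, 12- and 15-lipoxygenase pathways. Perhaps secreted bacterial factors keep the cells activated, but that is unproven.

First, obtain the medium ready-made, or grow a laboratory strain at biosafety level 2 in brain heart infusion broth, shaking for 18 hours at 37 °C. Spin at 3,400 × g for 10 minutes and pass the supernatant through a 0.22 µm filter. Stay with one batch, because potency may vary.

Second, exchange the culture medium for 1.5 mL per well of PBS with 1 mM calcium chloride. Add 15 µL of the filtrate, which is 1%, and incubate for 3 hours at 37 °C. Give control wells of each phenotype 1% uninoculated broth, and prepare a blank with stimulus but no cells.

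Third, transfer each supernatant into 3 mL of ice-cold methanol containing deuterated standards. Keep it at −20 °C for more than 2 hours, then centrifuge, acidify and extract on C18. Check the viability of the cells left behind, and measure their protein.

Fourth, test before you pool, because the evidence is slender and results elsewhere are mixed. For each product class, divide the protein-normalised stimulated amount by the control amount. If the ratio is near one, or you lost cells, adjust dose and time. Record the donors' sex too, since female cells can yield roughly three to five times more.

Finally, remember that some of the advantage may come simply from the longer incubation, and don't count on this pool for platelet-activating factor, which responds little to either trigger here.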